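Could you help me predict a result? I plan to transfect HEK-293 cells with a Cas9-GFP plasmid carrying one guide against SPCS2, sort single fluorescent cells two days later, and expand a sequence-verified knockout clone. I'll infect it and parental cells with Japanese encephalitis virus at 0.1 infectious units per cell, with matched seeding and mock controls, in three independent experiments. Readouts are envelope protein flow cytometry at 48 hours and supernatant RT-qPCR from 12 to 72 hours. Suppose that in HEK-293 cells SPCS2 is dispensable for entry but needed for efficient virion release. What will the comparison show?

At 0.1 infectious units per cell, only about 10% of cells are infected initially. A replication cycle takes roughly 12 to 24 hours, so your 48-hour stain reflects two or more rounds and measures spread as well as entry. Parental cultures may run out of uninfected cells by 48 to 72 hours, letting a slower knockout narrow the gap. Residual inoculum RNA could mask a difference at 12 hours, but after washing it should be small beside later production.

An off-target edit or clonal peculiarity could also alter growth. Roughly twofold differences between clones are plausible, but cancelling a substantial release defect would take a similarly large advantage in every round, which is unlikely. Restoring SPCS2 would confirm the attribution.

I expect fewer envelope-positive cells in the knockout at 48 hours, remaining near the initial 10% or lower if the block is severe, while most parental cells become positive. Infected knockout cells may still stain brightly. Supernatant RNA should be similar at 12 hours and clearly lower in the knockout by 24 to 48 hours, with the gap possibly narrowing by 72. The smaller positive fraction would reflect reduced spread despite normal entry.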